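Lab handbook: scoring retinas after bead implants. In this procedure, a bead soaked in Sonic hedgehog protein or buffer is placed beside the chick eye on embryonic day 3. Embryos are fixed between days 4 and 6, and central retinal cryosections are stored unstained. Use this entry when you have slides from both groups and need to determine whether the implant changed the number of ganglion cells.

1. Match stage and retinal position, because both affect differentiation.
2. Do not score by neurofilament-M or RA4, because precursors of all neuronal types temporarily express them.
3. Disregard shape and vitreal location, because amacrine and horizontal precursors also move inward.
4. Stain for Prox1 plus either Islet1 or Hu C/D. Count cells with your chosen marker but no Prox1, which identifies horizontal cells.
5. On day 6, or if implants speed development, reject choline acetyltransferase-positive cells or cross-check with Brn3a, because cholinergic amacrine cells can pass step 4.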